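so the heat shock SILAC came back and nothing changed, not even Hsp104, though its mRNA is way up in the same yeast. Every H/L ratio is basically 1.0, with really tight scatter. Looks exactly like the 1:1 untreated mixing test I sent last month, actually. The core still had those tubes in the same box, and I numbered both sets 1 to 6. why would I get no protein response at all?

I think the core probably reran your old mixing test. Both sets had the same numbers in the same box, and a real heat shock should move Hsp104 and widen the scatter. I'd check these in order before growing anything.

1. The wrong tubes or files were used. Ask the core to keep both sets, photograph them, and check remaining volumes, the injection log and raw file dates. Compare the runs too: if each sample shares its small ratio quirks and contaminants with last month's same-numbered tube, it's probably the same material. Exactly identical values suggest the old files were reused. Either way, relabel the right tubes yourself and ask for a rerun, starting with one sample.

2. The wrong cultures were mixed. Pairing heated with heated, or control with control, also gives tight 1:1 ratios. Compare Hsp104 and Hsp26 intensities, relative to total signal, with the old test. If they're high in both channels, both were heated. Remix from unmixed lysates if you kept any.

3. The analysis cancelled the response. If you included label swaps, averaging without inverting the swapped ratios pulls changes towards 1. Look at Hsp104 peptide pairs in the individual runs, then correct the design and reprocess.

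4. The cells made little new protein. This is least likely, but a very short shock leaves too little time, and a severe one, around 46 °C, suppresses translation. For a repeat, shift from 25 or 30 °C to 37 to 39 °C for 45 to 60 minutes.

If the records don't settle it, blot leftover unmixed lysates for Hsp104. Clear induction puts the problem at mixing or later, while a flat blot points to the treatment.

For the next submission, put your initials, the date and a unique ID on every tube, keep unmixed aliquots, and include a label swap so that a real response reverses direction. Take the old tubes back once this is resolved.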